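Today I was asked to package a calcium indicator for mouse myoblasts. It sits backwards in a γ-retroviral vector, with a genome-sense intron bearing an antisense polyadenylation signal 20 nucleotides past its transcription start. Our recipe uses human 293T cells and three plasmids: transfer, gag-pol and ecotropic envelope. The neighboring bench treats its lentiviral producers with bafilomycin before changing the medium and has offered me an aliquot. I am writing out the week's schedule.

Would the drug have anything to fix? It can help when VSV-G lentiviral particles enter the cells that made them. Those progeny have spliced out the terminator, so they may restart antisense transcription and bring double-stranded RNA back. Limiting endosomal acidification hinders that entry.

My envelope is ecotropic, though, and ordinary human 293T cells lack a functional receptor for it. That route back is closed. I can decline the aliquot and use our three plasmids as written, with the normal medium change, harvest and titration.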